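Aligning bacterial RNA reads to a genome is meant to reveal where transcripts start. Short inserts, however, can survive gel selection, possibly by diffusing or pairing with longer ones. Their reads extend into adapter and fail full-length alignment, so starts that yield short products are undercounted.

Tracking beads on rotary motors is meant to reveal their speed. Accepting only obvious circles excludes many true rotors with smeared tracks, and can favour slow ones. In both methods, a standard set by the best-looking examples removes a whole class of real ones.

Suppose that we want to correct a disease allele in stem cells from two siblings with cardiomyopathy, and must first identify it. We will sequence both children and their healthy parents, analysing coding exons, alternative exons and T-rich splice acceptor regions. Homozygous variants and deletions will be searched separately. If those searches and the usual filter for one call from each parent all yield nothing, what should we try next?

An empty result from an absolute requirement may mean that the answer lies among the rejects, disqualified by an imperfect record. Like the adapter-bearing read or the smeared track, a parent's allele can be present yet unrecognised. Callers are particularly prone to this beside homopolymers, such as T runs near acceptors. We might abandon the project with both causal variants already detected in the children.

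The next step is to rebuild the list from the siblings alone, across all genes, requiring at least two shared rare heterozygous coding or splice-region variants. Add parental labels afterward, for priority and phase. Treat "neither parent" as a reason to view everyone's alignments, since filling in missing genotypes will not rescue a carrier called homozygous reference. Before editing cells, confirm segregation by Sanger sequencing and test suspected splice effects in RNA.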